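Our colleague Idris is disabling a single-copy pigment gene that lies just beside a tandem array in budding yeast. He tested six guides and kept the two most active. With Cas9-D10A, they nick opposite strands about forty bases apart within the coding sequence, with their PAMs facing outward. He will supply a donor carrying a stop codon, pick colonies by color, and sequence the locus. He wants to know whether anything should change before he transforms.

Idris can proceed with his two best guides. Matching strong nicks becomes a concern when they sit on either side of a tandem array and the aim is to gain repeats through replication fork restart. There, a strong guide often does better with a weaker partner. His nicks lie close together inside one gene and are meant to form a double-strand break for the donor to repair. That requires both strands to be cut efficiently, so weakening either guide would probably cost him edited colonies. His color screen and sequencing are appropriate.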